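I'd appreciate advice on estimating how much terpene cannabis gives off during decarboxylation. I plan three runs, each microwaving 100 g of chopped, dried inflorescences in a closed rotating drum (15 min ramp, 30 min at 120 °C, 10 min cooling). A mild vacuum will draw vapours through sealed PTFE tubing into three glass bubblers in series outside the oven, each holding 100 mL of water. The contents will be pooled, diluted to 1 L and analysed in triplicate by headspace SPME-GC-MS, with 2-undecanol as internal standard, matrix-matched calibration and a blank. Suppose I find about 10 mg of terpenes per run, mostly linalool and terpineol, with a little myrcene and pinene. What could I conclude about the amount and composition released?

Dried inflorescences typically contain roughly 0.5 to 2 g of terpenes per 100 g, and half an hour at 120 °C should drive off a substantial share of the monoterpenes. Your 10 mg is only about 0.5 to 2% of that stock, so I would ask whether the rest of the vapour passed through the traps.

With water, it very probably did. Myrcene, pinene and limonene are barely soluble and are readily stripped out by a gas stream, especially under vacuum. Linalool and terpineol partition into water hundreds of times more favourably or better. Your profile is just what that selectivity would produce. Three bubblers help little when each retains so little, and calibration cannot correct for material that never reached the sample.

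Use chilled oil traps or a cold trap backed by sorbent, analyse each stage separately for breakthrough, and assay the plant before and after heating.

As designed, you can conclude only that at least about 10 mg was released. The true amount is probably many times larger and much richer in monoterpene hydrocarbons.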